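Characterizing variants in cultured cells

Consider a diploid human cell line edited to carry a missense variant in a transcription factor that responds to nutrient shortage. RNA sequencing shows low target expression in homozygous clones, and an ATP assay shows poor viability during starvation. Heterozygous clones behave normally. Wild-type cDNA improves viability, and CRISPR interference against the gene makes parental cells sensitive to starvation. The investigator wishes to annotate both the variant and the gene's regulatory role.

Silence the gene in the homozygous variant cells. Include parental cells and nontargeting guides, confirm depletion, and read target transcripts separately from viability. If the targets rise when the variant protein disappears, that protein was suppressing them. Viability should improve only toward the knockout level.

The usual evidence falls short because certain factors are repressors until signaling makes them activators. A variant trapped in the first state can be masked by normal protein, and it blocks the same protective response that silencing does. Opposite molecular defects then produce similar viability curves.

Assign normal function from two independent knockouts, comparing them with parental cells in both full and starvation medium. Failure to induce targets shows a positive role. Unchanged expression in full medium does not rule out repression, which resting signaling may already relieve. Test this by knocking out the factor in cells lacking the upstream pathway and looking for restored basal expression.

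Annotate loss of function when the variant is no more severe than the knockout in any readout and verified silencing does not reverse it.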